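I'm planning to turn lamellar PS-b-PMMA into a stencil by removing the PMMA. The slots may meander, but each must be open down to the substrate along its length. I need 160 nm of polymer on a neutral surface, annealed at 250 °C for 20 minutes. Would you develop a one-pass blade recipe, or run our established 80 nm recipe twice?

The second option asks two separately deposited layers to produce one shared pattern. When patterns emerge more quickly than layers merge, each layer can commit to its own layout, and there is no guarantee that further heating will reconcile them.

Your layouts are the paths that the lamellae trace across the wafer. Under these conditions lamellae end up vertical by either route, but in a stack the upper set can run across the lower. Such regions would be open straight down only where two slots intersect. The surface would show a convincing fingerprint, while the stencil transferred broken lines or spots, and you might waste weeks adjusting the etch.

I'd develop the one-pass recipe. Identical coats can retain a structure that a single thick coat would not adopt, most likely because each microphase-separates while the boundary is still there.

Explore 1–3 wt% in toluene at 15–35 mm/s with a gap near 50 µm, adjusting until one pass yields 160 nm. Then anneal a test piece, infiltrate its PMMA with metal oxide and remove the polymer. Accept the recipe once cross-sections show oxide walls, which mark your future slots, continuing from top to bottom.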